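On the gut wall of a mosquito, malaria parasites form cysts that can be counted under a microscope. To be passed on, however, parasites must reach the salivary glands. At high temperatures many infections never get there, possibly because cysts are cleared or fail to burst, so gut counts exaggerate infectiousness.

Bacterial geneticists meet a comparable problem. A gene containing a variable repeat is scored as active if it can still be read through to the end. Yet a repeat that adds just one amino acid can, for unexplained reasons, leave no detectable enzyme activity.

The mechanisms differ, but each method counts candidates at a checkpoint and credits them with finishing.

**Exercise**

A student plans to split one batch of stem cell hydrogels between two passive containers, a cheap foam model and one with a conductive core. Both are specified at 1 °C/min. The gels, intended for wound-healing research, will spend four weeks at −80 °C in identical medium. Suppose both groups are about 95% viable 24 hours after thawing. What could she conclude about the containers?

**Solution**

She could conclude only that both preserve membranes for a day. That is her checkpoint, corresponding to the cyst or the readable gene. The finish is a gel whose cells persist, multiply and secrete. Calling the containers equivalent could commit her to one that yields feeble gels.

Despite matching specifications, containers can differ about threefold in cooling time. Faster cooling probably causes injury that next-day staining misses, and that emerges as reduced secretion, halted growth and delayed death.

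She should log a medium-filled dummy vial in each loaded container over about four runs, looking for roughly 30 minutes between −10 and −40 °C. She should then compare both groups with unfrozen gels at 24 and 96 hours, measuring dead fraction, secreted VEGF or IL-8, and total cells. Because shrinkage can mimic growth, she must calculate that total as density times gel volume.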